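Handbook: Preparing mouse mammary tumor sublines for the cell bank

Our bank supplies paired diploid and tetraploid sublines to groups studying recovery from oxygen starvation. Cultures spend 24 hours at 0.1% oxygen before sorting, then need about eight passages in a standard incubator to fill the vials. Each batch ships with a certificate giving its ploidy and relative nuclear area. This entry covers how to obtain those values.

Certify each subline at the passage you freeze, against never-hypoxic diploids of the same passage. Cells that were diploid when sorted after severe hypoxia can later develop nuclei as large as those of their tetraploid siblings. Comparing only that pair could make two enlarged sublines look normal.

1. Sort diploids and tetraploids from an unexposed culture as well as the exposed one. Sorting does not undo exposure, so the baseline needs its own flask.
2. Gate with a cell cycle reporter and record purity. Diploid G2/M cells and tetraploid G1 cells contain the same amount of DNA.
3. Image all four fractions and the parental line after sorting, every few passages, and at freezing. A normal first measurement cannot rule out later enlargement.
4. Convert each area to log2(area / median area of passage-matched unexposed diploids). Zero then means normal size, and doubled volume at constant shape falls near 0.67.
5. Choose shared histogram bins from the pooled values, so that large nuclei fit in either exposed fraction. Enter each median ratio and the proportion above the reference's 95th percentile on the certificate.
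6. Check the reference's raw areas over time, because every ratio depends on their stability. If the exposed pair converges, consult the early images to see which moved. Late overlap alone demonstrates neither bad sorting nor tetraploid reversion.
7. Confirm ploidy by DNA cytometry or chromosome counts, since similar areas need not mean similar karyotypes. Repeat with independent sorts, since stray tetraploids can overgrow a diploid culture.
8. Print exposure and passage on each vial, because behavior may depend on both. Supply early, verified cells to anyone needing exposed diploids.

The evidence for delayed enlargement is limited to one human sarcoma line. These measurements will show whether it occurs in our mouse cells.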